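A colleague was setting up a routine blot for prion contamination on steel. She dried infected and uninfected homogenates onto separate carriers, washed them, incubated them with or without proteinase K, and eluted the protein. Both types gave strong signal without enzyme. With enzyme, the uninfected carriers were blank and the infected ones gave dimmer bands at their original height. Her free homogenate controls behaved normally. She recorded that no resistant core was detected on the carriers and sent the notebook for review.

She scored resistance by the customary 6–8 kDa downshift, a rule that risks false negatives when digestion happens on steel. Dried, bound prion protein can survive with its band positions unchanged, possibly because adsorption hides the cleavage sites, although that is unproven. The test she needs is whether signal remains on infected carriers while vanishing from identically handled uninfected ones. Hers does, and the cleared control argues against failed digestion. She should amend the entry to say that resistant protein is present, then repeat the paired lanes to establish the pattern for her materials.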